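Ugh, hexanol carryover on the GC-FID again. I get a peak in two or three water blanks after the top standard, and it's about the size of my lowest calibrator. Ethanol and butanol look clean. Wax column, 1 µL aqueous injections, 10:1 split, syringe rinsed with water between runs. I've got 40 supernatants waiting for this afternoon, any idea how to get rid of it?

The water rinse is the likeliest culprit. Hexanol is much less water soluble than ethanol or butanol, so it lingers in the syringe. Use clean wash vials and set five post-injection rinses with methanol, then three with water. Keep a water rinse before injection too, since residual methanol elutes close to ethanol.

To check, run the top standard and two fresh blanks. If the peak persists, repeat the standard and fit a clean syringe before the blank. A clean blank means the old syringe needs cleaning or replacing.

If it survives the swap, suspect the inlet. A microliter of water expands to over 1 mL at typical settings and can overflow the liner. Drop to 0.5 µL, fit a fresh deactivated wool liner and septum, and use a 20:1 split if sensitivity allows. Column retention is less likely, but if the peak is broad or shifted, add three minutes at 220 °C, provided your column permits it. Recalibrate after changing the volume or split.

Start the supernatants once the first blank is below 20% of your lowest calibrator. If time runs out, run them from low to high expected concentration, dilute the strongest, and put three or four blanks after high ones. Reinject any low sample that followed a high one.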